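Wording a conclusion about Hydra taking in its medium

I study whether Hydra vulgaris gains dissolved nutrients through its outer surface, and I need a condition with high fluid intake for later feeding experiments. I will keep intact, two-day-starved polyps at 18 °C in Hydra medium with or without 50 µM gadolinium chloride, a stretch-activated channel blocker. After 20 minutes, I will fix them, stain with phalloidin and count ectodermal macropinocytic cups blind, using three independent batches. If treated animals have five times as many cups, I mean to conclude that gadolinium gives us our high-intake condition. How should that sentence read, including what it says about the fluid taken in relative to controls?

I would be counting structures at one instant and using them to describe a volume taken in over time. First, though, would I trust the count? Blind scoring and three independent batches make observer bias or one odd culture unlikely explanations for a fivefold difference. Starvation and temperature are matched. Contraction could crowd more cups into a field, but hardly enough to explain the whole effect. Gadolinium is not very selective, yet that matters little when I want a useful condition and make no claim about the channel.

What bothers me is that the number of cups present equals their rate of formation multiplied by their lifetime. I could see five times as many because five times as many form, or because each stays open five times as long. A cup only delivers fluid once it closes. Gadolinium can disturb calcium entry and membrane mechanics, so slowed or failed closure is plausible, and twenty minutes is enough for stalled cups to accumulate. Intake could then be unchanged or even lower. Relieving a stretch-dependent brake on cup formation is plausible too, but fixed phalloidin images would not reliably separate these explanations, and they would not give me the volume internalized.

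Since my feeding experiments depend on actual intake, I need a fluid marker inside closed ectodermal vesicles. Scoring that layer specifically would also exclude anything swallowed through the mouth.

I will write: "Gadolinium (50 µM, 20 minutes) increased ectodermal cup abundance fivefold; whether fluid intake differed from controls was not determined." Stalled cups are an unproven risk, but I cannot be confident even of the direction of intake. I will call this our high-intake condition only after a timed fluorescent dextran pulse and wash shows more internalized ectodermal signal than in controls.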